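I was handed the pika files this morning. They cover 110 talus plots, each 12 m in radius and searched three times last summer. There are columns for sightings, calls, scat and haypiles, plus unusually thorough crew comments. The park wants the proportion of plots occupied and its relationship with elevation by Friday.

If I merge the columns, misplaced calls and old pellets become residents. Hearing a pika doesn't put it inside my plot, yet mucus-bound scat does. So I'll grade every observation from the comments. Mucus-bound scat and confident sightings are unambiguous, while other fresh-looking scat, lone haypiles and calls are ambiguous.

My occupancy model needs two probabilities per sign: detection on occupied plots, p, and false detection on empty ones, f. I'll fix f = 0 for unambiguous records only. The plots they confirm anchor p, which lets me estimate f for the rest.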